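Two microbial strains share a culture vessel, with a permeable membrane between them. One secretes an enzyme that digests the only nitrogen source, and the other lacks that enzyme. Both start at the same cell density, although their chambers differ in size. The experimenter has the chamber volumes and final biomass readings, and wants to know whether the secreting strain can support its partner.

Begin with where the biomass comes from. Producers pay for the enzyme, but digestion products cross the membrane and feed everyone. Each chamber starts with density D times volume V cells. If cells feed about equally, the share initially going to non-producers (n) rather than producers (p) is

f = DnVn / (DnVn + DpVp).

That share builds no new producers, so less enzyme follows, and then less food. This feedback probably explains why Bacillus on protein can show no measurable growth of either strain at f = 0.8.

Equal densities cancel, leaving f = Vn / (Vn + Vp). Swapping chambers that differ fourfold therefore moves f from 0.2 to 0.8, which can turn rescue into collapse. A single arrangement cannot settle whether support is possible.

Calculate f, then vary the inoculum ratio and substrate concentration within one layout. This check matters because findings differ among organisms, and some mixtures catch up with or outyield pure producers. Follow every mixture to its own plateau before comparing total yields, since an early reading confuses delay with loss.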